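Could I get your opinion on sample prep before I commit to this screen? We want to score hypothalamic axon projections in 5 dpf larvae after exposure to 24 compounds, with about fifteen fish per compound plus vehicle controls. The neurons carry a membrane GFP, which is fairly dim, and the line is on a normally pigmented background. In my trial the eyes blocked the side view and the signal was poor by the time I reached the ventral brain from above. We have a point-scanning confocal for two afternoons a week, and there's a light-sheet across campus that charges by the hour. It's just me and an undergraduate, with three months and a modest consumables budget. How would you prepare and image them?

I'd isolate the brains in bulk with trichloroacetic acid (TCA) and collagenase, stain for GFP and image them ventral side up on your confocal. That removes the eyes and pigment, boosts the signal and puts the hypothalamus against the coverslip. Hand dissecting about 430 brains, including controls, would take roughly 36 hours.

Fix overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton), which doesn't cross-link tissue. Wash, then rock in 1 mg/mL collagenase in PBS at room temperature for 10 to 20 minutes. As soon as larvae start falling apart, wash in PBST and swirl gently in a dish to release the brains. Block and stain each group in one tube, using anti-GFP at 1:500 for two to three nights and secondary overnight. Clear in 70 to 80% glycerol and mount in rows with spacers.

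Recovery is uncertain, so spend the first fortnight piloting digestion times, counting intact brains and checking your projections against a few hand-dissected ones. If they suffer, fix overnight at 4°C in 4% PFA with 4% sucrose and dissect in PBS with fine forceps and tungsten needles, about five minutes each after a week's practice.

At 20x with 2 µm steps and six minutes each, imaging takes about six weeks of your sessions. Run four compounds weekly with same-clutch vehicle controls. Score blind, record body length before fixing to flag general toxicity, and save the last month for repeating hits.

If isolation proves too damaging, or the axons leave the brain, bleach intact PFA-fixed larvae in 3% hydrogen peroxide with 0.5% KOH, then permeabilize and stain. I'd avoid PTU because it could interact with your compounds. Save the light-sheet for live follow-up of hits, since it won't see through pigmented eyes either.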